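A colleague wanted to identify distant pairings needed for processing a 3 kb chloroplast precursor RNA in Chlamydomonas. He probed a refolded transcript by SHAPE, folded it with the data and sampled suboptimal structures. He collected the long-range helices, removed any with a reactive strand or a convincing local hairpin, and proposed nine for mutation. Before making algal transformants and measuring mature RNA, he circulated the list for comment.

Review: The list depends twice on the same conformation. The restraints favored whatever dominated after refolding, and the filters then removed departures from it. Chloroplast RNA processing relies heavily on proteins, so a working contact could be unpaired or tucked into a hairpin in his tube. Sampling under the same restraints offers little protection.

He should drop both filters and add a sampled, purely thermodynamic fold. Both calculations should cover the whole precursor with no cap on span. His nine slots could then go to three shared helices, three seen only with SHAPE and three seen only without, each trio chosen by pairing probability within its category. The SHAPE-only category deserves its slots because probing can also reveal helices that thermodynamics misses.

Each candidate needs two single-strand mutants and a complementary double. Relative to wild type, processing in the double should clearly surpass either single and the product of the two. Partial rescue counts.

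This selection scheme has had little validation, so he should record outcomes by category before committing to another round.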